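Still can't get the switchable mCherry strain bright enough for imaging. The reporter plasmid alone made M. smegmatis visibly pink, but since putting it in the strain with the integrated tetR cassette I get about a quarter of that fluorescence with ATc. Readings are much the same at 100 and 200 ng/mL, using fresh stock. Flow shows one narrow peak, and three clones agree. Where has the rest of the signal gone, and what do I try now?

Most likely TetR is still partly repressing the promoter. The plasmid alone runs fully on, and TetR can hold output below that even when extra ATc stops helping. Your plateau, narrow peak and matching clones argue against bad inducer, plasmid loss or random mutations.

Timing is the next possibility, because mCherry takes several generations to accumulate, whereas the original strain makes it constantly. Less likely, the new host or extra antibiotic lowers expression independently of TetR.

To separate these, grow both strains with 0, 200 and 500 ng/mL ATc, protected from light, and run flow at 6, 12 and 24 hours, diluting into matching fresh medium to stay in log phase. If the gap keeps closing, just induce longer. If ATc dims the original strain, the dose itself is costing signal. Meanwhile, put the reporter into a strain carrying the empty integrating vector. Full brightness there implicates TetR.

In that case, use the strain without TetR wherever you don't need the switch. Where you do, driving tetR from a weaker promoter may help, but it adds leak and may not restore full brightness. If it falls short or you need a tight off state, try a stronger ribosome binding site or codon-optimized mScarlet-I instead, and recheck background.

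Before cloning, try imaging washed cells on an agarose pad with longer exposures and 2 × 2 binning, which may make up for a fourfold shortfall.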